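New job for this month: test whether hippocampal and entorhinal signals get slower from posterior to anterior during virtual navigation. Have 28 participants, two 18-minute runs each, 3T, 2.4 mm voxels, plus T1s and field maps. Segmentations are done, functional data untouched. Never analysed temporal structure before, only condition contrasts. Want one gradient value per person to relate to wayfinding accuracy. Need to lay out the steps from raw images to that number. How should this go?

I'd compute each voxel's lag-1 autocorrelation and use its slope along the posterior to anterior axis as your gradient.

Run fMRIPrep with field map and slice timing correction, outputting to T1 space at 2.4 mm. Don't smooth, since that mixes neighbouring signals. In one regression, remove motion parameters and their derivatives, white matter and CSF signals, and drift below 0.01 Hz. Avoid low-pass filtering and prewhitened GLM residuals, as both alter autocorrelation.

Within your segmentations, correlate each voxel's time series with itself shifted by one TR, skipping pairs containing a frame with over 0.3 mm displacement. Higher values mean slower signals. For each run, hemisphere and structure, regress the Fisher-transformed values on long-axis position in millimetres, with temporal SNR as a covariate. A positive slope means slower anteriorly. Inspect anterior entorhinal cortex and exclude dropout voxels first, because signal loss can fake a gradient. In unsmoothed data like yours, thermal noise may make poor voxels look fast, but slow artefacts near dropout can do the opposite. The direction varies between datasets, so plot autocorrelation against temporal SNR to check yours.

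Average slopes across runs and hemispheres, making hippocampus your primary value and entorhinal cortex secondary. Test them against zero, then relate them to accuracy, controlling for mean motion. With 28 people, you only have good power for correlations around 0.5 or above.

Before looking at behaviour, check that the two runs' slopes agree across people. If they don't, the group gradient can still hold, but individual values won't support a correlation.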